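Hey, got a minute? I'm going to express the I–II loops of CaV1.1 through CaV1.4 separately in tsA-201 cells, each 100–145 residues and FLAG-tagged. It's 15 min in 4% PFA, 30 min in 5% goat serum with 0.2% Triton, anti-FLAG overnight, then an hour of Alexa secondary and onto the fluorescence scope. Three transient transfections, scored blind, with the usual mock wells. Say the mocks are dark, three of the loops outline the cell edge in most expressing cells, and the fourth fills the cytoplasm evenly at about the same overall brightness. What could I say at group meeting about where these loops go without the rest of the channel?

Dark mocks only tell you that the antibodies don't stain untransfected cells, so a wrong answer would have to come from something that needs expressed protein. FLAG itself might favour the edge, or fixation and Triton might wash out a small soluble fragment and leave a rim. But your fourth loop has the same tag, a similar size and the same processing, and it stays evenly cytoplasmic at similar brightness. That makes a general tag or staining artefact very unlikely.

The mocks also can't tell you whether the fourth loop is intact, since cleavage could separate FLAG from a targeting segment. A tiny tagged remnant would probably be degraded or poorly retained, though, so comparable brightness argues against that too.

You could say that three of the four I–II loops are sufficient to localise to the cell periphery, most likely the plasma membrane, in tsA-201 cells without the rest of the channel, while the fourth shows no detectable enrichment there. That points to a sequence-dependent difference between isoforms. It leaves open whether the three bind lipids directly or through an endogenous partner, and how any of the loops sits in the intact channel.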